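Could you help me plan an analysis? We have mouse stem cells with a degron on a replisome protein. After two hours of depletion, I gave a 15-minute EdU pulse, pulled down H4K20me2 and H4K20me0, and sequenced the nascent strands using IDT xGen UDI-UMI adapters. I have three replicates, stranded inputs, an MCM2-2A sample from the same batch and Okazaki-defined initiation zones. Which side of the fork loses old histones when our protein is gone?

Multiply the usual partition score by −1, giving (R − F)/(R + F), with F and R counted from forward and reverse read 1 alignments. Adapter geometry suggests that read 1 matches the nascent strand, but your adapters are reported to deliver its complement. Left uncorrected, the score would implicate the wrong side of the fork.

1. Make sure your software has not already exchanged the strands.
2. Compute counts per million per strand in 1 kb windows, averaging over 30 windows on each side.
3. Subtract stranded input, set negatives to zero, and drop windows with both strands below 0.3.
4. Apply the formula and average around initiation zones.
5. Plot MCM2-2A H4K20me2 first. It should be negative on the left and positive on the right, reflecting its strong leading bias. If it is mirrored, reverse the sign for the whole batch.

That last check matters because the inversion comes from a methods note, without a direct adapter comparison. Opposing H4K20me2 and H4K20me0 curves cannot replace it, since they oppose each other under either sign.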